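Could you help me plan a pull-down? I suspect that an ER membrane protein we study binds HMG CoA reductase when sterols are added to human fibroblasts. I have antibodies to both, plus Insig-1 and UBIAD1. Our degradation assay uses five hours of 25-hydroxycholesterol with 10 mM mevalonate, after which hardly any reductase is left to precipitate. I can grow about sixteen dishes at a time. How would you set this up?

Most people would protect reductase with MG-132 in every dish, and that risks a false negative. The drug can preserve reductase and increase bound Insig-1 while reducing bound UBIAD1. Your controls could thus look better while your candidate fades, even with both arms treated alike. Limit bait loss by harvesting early instead.

1. Deplete sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that same medium for 45 minutes at 37°C, with no proteasome inhibitor. This step matters most. Leave out your extra mevalonate and any geranylgeraniol, because plentiful isoprenoids send UBIAD1 to the Golgi.
3. Lyse cold in 1% digitonin with protease inhibitors, and precipitate reductase. Run control IgG on sterol-treated lysate.
4. Blot for reductase, your candidate, Insig-1 and UBIAD1. Confirm that both known partners rise with sterol.
5. Subtract background from each partner band, divide by the precipitated reductase signal, and compare sterol with vehicle.

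Some loss of reductase is fine. If its band is faint, pool more dishes. If the timing seems wrong for your cells, run an inhibitor-free time course and blot for bait and partners together.

Should sixteen dishes support only two conditions, keep both free of inhibitor. If they stretch to four, add vehicle and sterol arms pretreated for one hour with 10 µM MG-132, since some partners are recovered better that way. Never reject your candidate from inhibited samples until you have tested it with and without the drug side by side.

The evidence for this effect is narrow, and it shows weaker binding rather than complete loss. Stabilized reductase might make enough isoprenoid to displace UBIAD1, but that is unproven. You can still use MG-132 to detect ubiquitinated reductase or to test whether its degradation needs the proteasome.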